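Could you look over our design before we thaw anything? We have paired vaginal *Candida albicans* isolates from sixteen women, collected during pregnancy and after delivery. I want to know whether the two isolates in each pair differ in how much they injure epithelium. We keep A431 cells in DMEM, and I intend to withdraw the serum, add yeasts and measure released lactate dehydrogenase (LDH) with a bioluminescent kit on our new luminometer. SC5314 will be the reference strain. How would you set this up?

First, change the infection medium to serum-free, phenol red-free RPMI-1640. Epithelial injury depends on hyphae and the candidalysin they secrete, and most vaginal isolates stay as yeasts or short germ tubes in serum-free DMEM. Both members of a pair could then read at background and seem identical, however sensitive your luminometer is. SC5314 would give no warning, because it filaments unusually well and causes damage in DMEM anyway.

Then proceed as follows.

1. Seed about 5 × 10⁴ A431 cells per well in 96-well plates. Grow them to confluence, preferably in RPMI with 10% serum, and starve them overnight in serum-free RPMI.
2. Replace the medium with 100 µL of the infection medium.
3. Add 100 µL of yeasts in that same medium, at one per 100 epithelial cells. For 5 × 10⁴ cells, use 5 × 10³ yeasts/mL. Leave serum out, since it contributes LDH and induces hyphal clumps.
4. Keep each pair on one plate, together with uninfected and SC5314 wells.
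5. Incubate for 24 hours at 37°C in 5% CO₂ and look for hyphae. Spin gently, collect supernatant and measure LDH within your kit's linear range.
6. Calculate relative damage as 100 × (isolate − uninfected)/(SC5314 − uninfected). Take the difference within each pair, and repeat on separate days.

Pilot a few pairs before committing the collection. Uninfected monolayers should tolerate the medium change, and the isolates should repeatedly exceed background, typically reaching 10–30% of the reference's damage. If only SC5314 responds, troubleshoot the conditions before interpreting any pair.

This advice rests on a limited set of vaginal isolates on A431 cells, and the DMEM damage failure is thinly documented. The low dose is workable but has not been shown to be optimal, so use the pilot to confirm that your kit resolves the signal.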